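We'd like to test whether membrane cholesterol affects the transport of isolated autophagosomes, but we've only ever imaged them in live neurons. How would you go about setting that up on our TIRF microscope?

I'd isolate GFP-LC3 autophagosomes with their native motors, then alter cholesterol with methyl-beta-cyclodextrin (MβCD). Get untreated organelles moving reliably first.

- Use GFP-LC3 mouse brain if available, since cultured neurons yield little. Homogenize gently in cold, buffered 250 mM sucrose with protease inhibitors, enrich on a Nycodenz gradient, and image that day. Avoid detergent and high salt.
- Attach taxol-stabilized, far-red, polarity-marked microtubules to a flow chamber with anti-tubulin antibody. Block with 1 mg/mL casein.
- Split the prep into buffer, MβCD (try 1, 3 and 10 mM for 15 minutes at room temperature), and depletion followed by cholesterol-loaded MβCD as a rescue. Wash all identically through sucrose, and confirm depletion by Amplex Red.
- Image in isotonic buffer with 2 mM MgATP, 10 µM taxol, DTT and an oxygen scavenger, at 30 to 37 °C and 5 to 10 frames per second. Slightly subcritical illumination helps with large organelles.

Compare landing rate, motile fraction, direction, speed and run length across at least three preps. Blot for dynein, kinesin and LC3-II to distinguish motor loss from altered activity. Avoid normalizing to Rab7 or flotillin: on late phagosomes, MβCD can strip both while dynein stays bound but less clustered, so the ratio rises even as transport fails. This may not hold everywhere, so check each protein separately across your doses, loading equal organelle numbers.

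If organelles bind but won't move, try fresh ATP, then add cytosol to replace lost factors. If purification kills motility, use a crude postnuclear supernatant and identify autophagosomes by GFP, accepting that cholesterol effects could then be indirect.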